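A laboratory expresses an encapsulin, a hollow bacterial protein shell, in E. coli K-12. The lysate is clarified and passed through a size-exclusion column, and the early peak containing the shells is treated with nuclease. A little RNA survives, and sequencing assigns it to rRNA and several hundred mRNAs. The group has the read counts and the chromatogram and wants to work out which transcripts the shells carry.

Identify candidates by their enrichment over the same elution volume from identically processed cells that make no shells. The reason follows from how the reads arise.

For transcript i, let S_i be the amount recovered because shells are present. Let B_i be the amount that would elute there and survive digestion anyway, perhaps shielded by cellular complexes. With totals S and B, counts per million are:

Shell CPM = 10^6 × (S_i + B_i)/(S + B).

Ranking these values as cargo assumes that B is negligible. When shells hold little RNA, B can dominate, and deeper sequencing cannot separate the terms. A shell-free mock supplies the missing measurement:

Mock CPM = 10^6 × B_i/B.

Provided expression leaves the background similar, division gives:

Enrichment = (1 + S_i/B_i) × B/(S + B).

The first factor contains the signal. The second shows that abundant cargo depresses every ratio, so amounts need checking too.

1. Grow three independent pairs of producing and empty-vector cultures, and harvest equal cell numbers.
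2. Collect identical elution volumes, even where the mock trace is flat, because B_i varies along the run.
3. Digest, extract and sequence identically, recording yields.
4. In edgeR, keep transcripts above 1 CPM in at least two samples. Start by requiring eightfold enrichment, Benjamini–Hochberg adjusted p below 0.01 and mean shell log2 CPM above 0.5. Tighten these if comparisons between mocks give hits.
5. Measure candidates and rRNA by RT-qPCR on equal fraction volumes.
6. Sequence total RNA from both cultures to assess abundance and induction, and inspect both fractions by electron microscopy for cellular complexes.
7. Test enclosure by opening the shells and digesting again, treating the mock likewise.

Report unenriched RNA as indistinguishable from background, which leaves nonselective capture possible. The algebra cannot predict how large B is on this column, so it must be measured.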